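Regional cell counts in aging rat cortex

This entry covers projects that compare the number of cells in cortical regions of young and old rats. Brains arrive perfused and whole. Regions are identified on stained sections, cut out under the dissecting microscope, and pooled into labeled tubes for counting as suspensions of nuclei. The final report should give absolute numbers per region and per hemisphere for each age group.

1. Count one cortex per rat unsectioned, because sectioning and subdivision can lose nuclei invisibly, even without washes. In mice, deficits can reach roughly 25-30%.
2. Section and count the opposite cortex within matching boundaries, since mismatches distort recovery.
3. Multiply each region by that rat's intact total divided by its regional sum before averaging, because recovery varies. This assumes symmetry and uniform loss.
4. Record raw counts and factors so that age differences in recovery show.
5. Reserve the tentative no-control multiplier, 1.4, for similarly processed 200 μm mouse sections, because larger brains may differ.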